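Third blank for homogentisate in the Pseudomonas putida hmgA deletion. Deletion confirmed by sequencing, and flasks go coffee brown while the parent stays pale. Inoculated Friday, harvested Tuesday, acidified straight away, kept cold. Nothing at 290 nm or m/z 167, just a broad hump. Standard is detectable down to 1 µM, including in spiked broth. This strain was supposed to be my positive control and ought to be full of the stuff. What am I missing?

You're most likely harvesting too late. Homogentisate oxidises and polymerises in aerated broth, so by Tuesday it has become pyomelanin, which explains both the coffee colour and the hump. Acidifying cannot reverse that, and your spike shows the assay works.

Start a fresh culture and sample every two to three hours from mid-exponential phase through first browning, plus the next morning. Spin, acidify to pH 2 to 3 and run promptly. Expect the most around the first tint of colour, though your strain's timing may differ. Don't wait for a convincing brown, as it can be almost gone while the flask is still darkening. Adding 2 to 5 mM tyrosine should boost it.

If that is still blank, resuspend washed, actively growing cells in pH 6.5 buffer with 1 mM tyrosine and sample over a few hours, since the lower pH slows oxidation. Freeze acidified aliquots of the best sample as your positive control.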